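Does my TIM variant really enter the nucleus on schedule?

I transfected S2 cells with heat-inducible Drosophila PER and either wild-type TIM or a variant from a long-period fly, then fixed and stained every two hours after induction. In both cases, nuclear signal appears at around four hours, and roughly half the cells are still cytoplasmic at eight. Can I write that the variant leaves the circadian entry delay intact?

Even your wild type stalls at half the cells, which suggests a shortage of importin α1. This import adaptor binds TIM, which carries PER, and its supply appears to vary between S2 sublines. A shared bottleneck could hide your variant's defect. It also need not reflect the clock, since extra importin appears not to change period in flies.

Repeat both time courses with co-transfected, constitutively expressed full-length importin α1 and with empty vector, sampling hourly at first. Earlier or fuller wild-type entry indicates limiting import capacity. Then compare the variant's onset and plateau under both conditions.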